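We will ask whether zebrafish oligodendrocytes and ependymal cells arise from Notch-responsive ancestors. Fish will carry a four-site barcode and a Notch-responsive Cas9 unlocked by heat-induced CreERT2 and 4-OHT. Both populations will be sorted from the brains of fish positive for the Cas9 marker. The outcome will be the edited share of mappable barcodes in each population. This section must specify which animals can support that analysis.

Only fully cycled fish will be analysed. One shock leaves most brain barcodes unedited, mimicking absent Notch ancestry, and three widely spaced shocks look barely better on gels. Cycling edits about four-fifths.

Embryos will receive 35 minutes at 37°C at 8 hours, then overnight 10 µM 4-OHT at 28.5°C. From 24 hours, they will undergo 16 cycles in drug (25 minutes at 37°C, 45 at 28.5°C), refreshed after the fourth, then four further hours in drug. We accept the larger deletions and will score barcodes as edited or unedited.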